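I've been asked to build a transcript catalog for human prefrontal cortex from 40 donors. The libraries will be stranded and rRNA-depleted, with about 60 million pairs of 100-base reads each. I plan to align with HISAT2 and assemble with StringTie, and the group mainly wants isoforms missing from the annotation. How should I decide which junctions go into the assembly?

I'm asking a program to find jumps in a reference full of near-identical passages. Whenever a matcher may jump, it can explain away a small discrepancy by finishing the match in a neighbouring copy. The same copies tempt it every time, so the mistake replicates.

My libraries will retain plenty of intronic RNA, which is rich in repeats. An unspliced read carrying a polymorphism or an edited base can score better when split between two of them, and StringTie would build an isoform around that invented intron. I should expect roughly 7% of spliced alignments to be suspect, against about 1% with poly(A) selection.

My instinct is to demand canonical motifs, long overhangs and several donors, but these junctions can pass all three. I need to test the sequence itself, so I'll run EASTR on every sample before assembly. It aligns 100-base windows centered on the two splice sites and, where they resemble each other, checks how often the matching segments occur in the genome and whether the joined sequence exists unspliced. I'll remove alignments supporting flagged junctions and screen the guide annotation too. Then I'll confirm that removals are overwhelmingly unannotated, and assemble with and without filtering to check that almost all reference transcripts survive.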